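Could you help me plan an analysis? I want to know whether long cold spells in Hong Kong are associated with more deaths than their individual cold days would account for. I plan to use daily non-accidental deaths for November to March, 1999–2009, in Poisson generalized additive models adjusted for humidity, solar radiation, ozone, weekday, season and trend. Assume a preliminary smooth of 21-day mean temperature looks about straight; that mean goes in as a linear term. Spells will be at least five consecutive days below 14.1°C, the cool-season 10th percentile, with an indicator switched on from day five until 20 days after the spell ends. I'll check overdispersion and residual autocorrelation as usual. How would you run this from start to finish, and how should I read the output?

The indicator measures whatever the temperature term leaves unexplained, so curvature or uneven lag weights could masquerade as a spell effect. Your straight preliminary smooth argues against much curvature. Cold effects are probably stronger at earlier lags, but the indicator spans nearly the whole period in which a spell affects the mean, so early underprediction and later overprediction largely cancel. Roughly, a week 5°C below normal lowers the mean by 1.7°C, implying about 5% more deaths if each degree adds 3%. Only a fraction of that could be misassigned, so the linear term is a reasonable basis.

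Build the lags and indicator from the continuous calendar, including October, before restricting to November–March. Merge overlapping windows and count the distinct spells. Fit the temperature and covariate model, then add the indicator. Use quasi-Poisson errors if overdispersed, and address any autocorrelation within winters. Finally, vary the spell threshold, duration and seasonal smoothing.

Exponentiating the negative of the temperature coefficient gives the rate ratio per degree colder. Exponentiating the indicator coefficient gives the added effect: 1.04 would mean 4% more daily deaths during the window than the accumulated cold predicts. An interval clearly above 1 supports an added association with persistence. A narrow interval around 1 means the individual cold days suffice, while a wide one means there were too few spells to tell.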